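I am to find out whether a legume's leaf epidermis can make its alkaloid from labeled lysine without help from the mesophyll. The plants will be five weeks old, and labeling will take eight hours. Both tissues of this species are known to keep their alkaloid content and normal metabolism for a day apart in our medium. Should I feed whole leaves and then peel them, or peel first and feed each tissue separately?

The second route asks a part to keep working after removal from the whole. That misleads when the part changes during the wait. Narrow-leafed lupin peels, for reasons unknown, lose nearly all their alkaloids within six hours in medium, so a major producer can look idle.

For that to mislead me, my tissues would have to lose their contents or activity within eight hours. But their stability is established for this species, in this medium, for three times as long. Whole leaves, meanwhile, would let the tissues trade intermediates, leaving my question about independence open.

I'll peel first, float each tissue on labeled lysine for eight hours beside unlabeled controls, and look for labeled alkaloid by LC-MS.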